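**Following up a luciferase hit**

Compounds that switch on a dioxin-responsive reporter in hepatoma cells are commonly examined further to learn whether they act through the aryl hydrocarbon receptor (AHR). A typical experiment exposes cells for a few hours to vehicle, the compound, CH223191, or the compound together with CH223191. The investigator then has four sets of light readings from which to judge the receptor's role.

Persistent signal is hard to interpret until the antagonist has been calibrated against that particular agonist. CH223191 is ligand-selective, and a concentration ratio says little about how well it will work. For example, 100 nM SU5416 with 10 µM antagonist should give almost as much light as SU5416 alone, although the induction depends on AHR. This expectation rests on limited evidence from brief hepatoma assays, and laboratories do not all agree, so verify it locally.

Begin by finding a suitable time and dose. Next, vary the antagonist against a fixed amount of agonist, including 1 nM of the dioxin TCDD as a sensitive reference. Then vary the agonist, extending below its EC50, with and without 10 µM antagonist. Express the surviving response as (combination − antagonist alone) / (agonist alone − vehicle), with a confidence interval.

Where TCDD is suppressed but the compound is not, turn to genetics. A response that disappears in AHR-deficient cells and returns when the receptor is restored is receptor-dependent, however poorly the antagonist performed.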